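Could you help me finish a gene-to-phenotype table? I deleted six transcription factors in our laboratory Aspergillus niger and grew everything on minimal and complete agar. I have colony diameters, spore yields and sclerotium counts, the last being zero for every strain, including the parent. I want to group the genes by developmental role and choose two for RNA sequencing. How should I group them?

Hold off on grouping, because those zeros can hide defects. This strain can make abundant sclerotia, but needs separate inducing plates. Prepare malt extract agar with 1% (v/v) Triton X-100, since adding detergent to minimal or complete agar fails. Spread about 25–100 conidia per 9 cm plate, incubate at 30°C, and count sclerotia per well-separated colony on day 6, rechecking on day 14. Include the parent in each of about three runs. Trust a mutant's zero only if it grew adequately and the parent responded. Then add Triton-induced sclerotium formation to your table and choose your genes.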